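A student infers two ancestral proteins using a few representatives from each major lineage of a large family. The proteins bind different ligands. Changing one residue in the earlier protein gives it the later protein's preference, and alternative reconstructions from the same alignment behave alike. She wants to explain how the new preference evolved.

**Has she identified the historical cause?**

She has shown only sufficiency. Her representatives might have acquired the residue independently later, creating the appearance of one ancient change.

**Why doesn't agreement among reconstructions settle it?**

They share the same sampling gaps, and ancestors can have correct functions but incorrect residues.

**What should she do next?**

She should sample each lineage densely, including early-branching members and close outgroups, then re-infer the tree and ancestors. She can credit a substitution that stays on that branch as sequences are added and works in the revised earlier protein.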